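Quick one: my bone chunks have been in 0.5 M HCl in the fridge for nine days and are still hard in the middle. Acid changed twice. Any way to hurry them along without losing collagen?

Yes, change the acid more often and make the pieces smaller. Nine days is normal for dense bone, which can take two or three weeks in the fridge, and with only two changes the acid has probably been spent for part of that time.

1. Replace the 0.5 M HCl every day or two, using about 10 to 15 mL for each half gram of bone. Keep the caps loose so that gas can escape.
2. Cut or gently crack the chunks to about 2 to 3 mm thick to expose the hard cores. Avoid powdering them, which tends to reduce yield.
3. Put the tubes on a rocker in the cold, or swirl them once or twice a day.
4. If you're still pressed for time, give well preserved samples a day at room temperature, checking every few hours. Keep fragile ones cold, and avoid heat or stronger acid, since both hydrolyse collagen.

They're ready when they no longer bubble in fresh acid, feel flexible throughout and let a needle through without grittiness. Take each one out as it finishes and rinse to neutral, so it doesn't sit waiting for the slowest. If the outside starts turning mushy while the core is hard, remove and rinse the soft part and continue with the core alone.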